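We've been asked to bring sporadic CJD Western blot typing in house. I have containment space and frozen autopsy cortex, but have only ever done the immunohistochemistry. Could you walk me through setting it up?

I'd adopt the Parchi method with 3F4, and ask your national CJD reference laboratory for its protocol, bench training, and type 1 and type 2 controls. Get biosafety approval for homogenising unfixed tissue first, with a cabinet, sealed tubes and dedicated equipment. Decontamination usually means an hour in 20,000 ppm hypochlorite or 1 to 2 M NaOH. Boiled samples remain infectious.

Homogenise 50 to 100 mg of grey matter at 10% in 100 mM Tris, 100 mM NaCl, 10 mM EDTA, 0.5% NP-40 and 0.5% deoxycholate. Set the pH to 6.9 at 37 °C, since it affects cleavage. Digest with proteinase K at about 10 U/ml for an hour at 37 °C, stop with 2 to 3 mM PMSF, and boil in sample buffer for ten minutes.

Run 0.2 to 1 mg tissue equivalent on a long 13 to 15% gel, alongside both references and digested and undigested non-CJD brain. Transfer to PVDF, block, and incubate overnight with 3F4, starting around 0.1 µg/ml, followed by HRP secondary and ECL.

Read the lowest of the three bands, which is 21 kDa in type 1 and 19 kDa in type 2. Full subtyping needs codon 129 and histology, and sampling several regions catches mixed cases. Validate blind on previously typed cases before reporting, and refer unexpected negatives or dominant diglycosylated patterns, which may indicate variant or genetic disease.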